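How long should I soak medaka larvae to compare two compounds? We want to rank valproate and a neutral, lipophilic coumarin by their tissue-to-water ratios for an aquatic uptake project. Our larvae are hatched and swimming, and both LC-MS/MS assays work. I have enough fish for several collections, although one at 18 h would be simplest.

Use several collections. A single ratio represents steady state only if the internal level has settled, and constant water concentration does not ensure that. The expected plateau is water concentration × uptake rate constant / elimination rate constant, and both constants can drift in a living larva.

As a starting guess, borrow the expectation for week-old zebrafish in millimolar valproate: a few percent of the water level at an hour, falling to about a third of that by morning. A lipophilic neutral compound may reach a much larger fraction and decline less, so your comparison can depend heavily on timing. The evidence is inconsistent even in zebrafish, so you need a medaka pilot.

Take pools of six or more at 5 and 30 min and at 1, 3, 8 and 18 h, on three days. Wash identically and include a dip-and-wash control. Use matrix standards covering 0.1–10% of the water level for valproate and extending past 100% for the coumarin. Check final water concentration, pH and fish health, then report tissue concentration / water concentration at each time.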